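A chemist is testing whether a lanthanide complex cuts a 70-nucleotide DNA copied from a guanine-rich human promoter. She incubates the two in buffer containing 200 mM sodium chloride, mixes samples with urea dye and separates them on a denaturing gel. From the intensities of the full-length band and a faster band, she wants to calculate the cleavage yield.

Dividing fast signal by total signal is standard, but salt can keep intact guanine-rich strands folded and fast-moving in urea. If a fraction c is cut and a fraction f of the remainder folds and comigrates, the measured fraction is c + (1 − c)f. This gives the yield only when f vanishes.

Cations stabilize folding, so add twofold EDTA over metal, ethanol-precipitate, wash with 70% ethanol and redissolve in 7 M urea with EDTA. Heat undoes folding, so use 90 °C for five minutes. Cooling restores it, so load immediately. Verify by rerunning the eluted band, freshly heated without salt: only cut strands remain fast.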